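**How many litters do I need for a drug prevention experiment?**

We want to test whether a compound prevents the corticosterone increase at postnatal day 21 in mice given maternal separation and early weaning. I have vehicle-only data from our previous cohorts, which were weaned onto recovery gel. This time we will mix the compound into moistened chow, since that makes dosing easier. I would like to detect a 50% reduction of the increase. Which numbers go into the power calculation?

**Best answer:** You first need to establish that your vehicle group will have an increase to prevent. Separated pups on moistened complete chow generally stay near normal in weight and resting corticosterone. Low-protein, vitamin-free gel alone reduces weight and raises the hormone. Shrinking your old effect by a safety factor does not cover its possible disappearance, and a working drug could look useless.

This rests on limited evidence from one strain, so pilot several normally reared litters against several separated litters on the exact vehicle mash. If a clear rise appears, use half of it as your target difference. Litters per group are about 16 × (SD/difference)², using the SD of litter means, for 80% power at two-sided α = 0.05. Targeting half the rise takes four times as many litters as detecting all of it.

If the rise is near zero, consider stress reactivity as the outcome, or return to the original gel with humane endpoints for growth failure. On gel, you would be testing the drug against combined separation and nutritional stress.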